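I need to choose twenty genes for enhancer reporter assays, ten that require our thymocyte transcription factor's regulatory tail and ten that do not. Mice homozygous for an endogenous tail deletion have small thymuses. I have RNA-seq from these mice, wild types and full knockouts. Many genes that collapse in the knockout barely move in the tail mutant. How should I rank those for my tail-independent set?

Hold the ranking until you know how much mutant protein those thymocytes contain. Losing a tail that restrains its own gene can double or triple the factor's level. Targets sustained by that surplus would land in your independent set by mistake, and a small thymus does not rule this out.

Start crossing deletion carriers with null carriers now to obtain Δ/−, +/− and wild-type littermates. Stain stage-matched thymocytes, including Δ/Δ, for a retained epitope, and calculate R = (mutant − null)/(wild type − null) from geometric mean fluorescence.

Rank genes using whichever of Δ/Δ and Δ/− lies nearest R = 1. Your existing data will serve if homozygous protein is normal. At twofold or above, expect to sequence Δ/−, with +/− as a dosage control if one copy undershoots.

Choose dependent genes from the strongest changes in that comparison. Treat genes altered only in knockouts as provisional independent candidates. An earlier knockout arrest could also explain them, so compare global profiles of cells sorted on markers the factor does not control before cloning anything.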